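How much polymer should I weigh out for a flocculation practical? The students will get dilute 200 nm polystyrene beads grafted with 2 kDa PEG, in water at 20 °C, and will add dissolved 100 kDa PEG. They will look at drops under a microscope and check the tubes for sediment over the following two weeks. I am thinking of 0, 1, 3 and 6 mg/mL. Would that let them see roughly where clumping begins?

A quick answer based on the "2 kDa" in your question would send you to 15–150 mg/mL, and your students would overshoot the transition they are meant to find. That range is for cases where the free polymer is short. Dissolved PEG of 2–8 kDa appears to need perhaps 40–50 times as much mass as long PEG to flocculate these beads.

Your 2 kDa chains are attached to the surface. The polymer you are adding is 100 kDa, which clusters such beads by depletion at a few mg/mL and causes phase separation at higher doses. Your proposed range suits it.

Make a 12 mg/mL stock, and dilute portions to 2 and 6 mg/mL. Mix each solution 1:1 with beads, using water for the zero tube, so that everyone has the same bead concentration. Keep the tubes at 20 °C, since these flocs fall apart at 40–50 °C. Keep both kinds of observation and the full two weeks, as equilibration can be slow. Go ahead with 0, 1, 3 and 6 mg/mL.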